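When does the better score belong to the worse performer?

Programs that predict protein interactions are ranked by how many of their top guesses are right. Proteins bind themselves far more often than they bind a random partner, so a program favouring self-pairs can win while discovering almost no partnerships. Scoring the two kinds of pair separately exposes this.

Among mice with spinal cord compression, the group that swims faster can walk with shorter, wider steps. It is probably protecting painful paws, yet a gait score marks it as weaker.

In the programs, and probably in the mice, a side trait moves the score, and the groups possess it unequally.

Exercise.

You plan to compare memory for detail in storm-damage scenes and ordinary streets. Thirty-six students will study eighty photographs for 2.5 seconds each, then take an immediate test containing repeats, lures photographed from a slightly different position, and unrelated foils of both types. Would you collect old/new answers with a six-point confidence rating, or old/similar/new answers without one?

Solution. A lure whose original has slipped from memory is like a self-pair: it yields a correct answer that says nothing about the skill of interest. And as pain may differ between the mice, retrieval may differ between the scene types. If streets come back less readily, they gain free rejections, and you could wrongly infer that emotion erases detail.

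Choose the second format. Self-pairs can be picked out afterwards, but the two kinds of "new" answer cannot, so they must be separated during testing. Confidence won't do it, since a student can be equally sure after spotting the shifted viewpoint or after recalling nothing. Define "similar" as resembling a studied photograph, and compute P(similar | lure) − P(similar | foil) for each student and scene type. Base your comparison on this, even if an index using "new" gives the opposite order, as it can for emotional and neutral scenes.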